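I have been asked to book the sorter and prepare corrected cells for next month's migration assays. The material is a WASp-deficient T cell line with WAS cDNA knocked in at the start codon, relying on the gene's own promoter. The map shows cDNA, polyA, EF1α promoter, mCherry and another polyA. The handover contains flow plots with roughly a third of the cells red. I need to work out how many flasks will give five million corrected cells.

Normally I would divide by the red fraction, but mCherry has its own promoter and can shine while the upstream cDNA yields nothing, despite the polyA. That risk rests on one locus, so I will test ours. I will stain for WASp alongside healthy and unedited cells, then divide the background-corrected positive fraction by the red fraction. A ratio near one lets me sort. If integration is correct but protein is missing, more flasks cannot help. I will rebuild as stop-free cDNA-P2A-mCherry without an internal promoter, then size cultures from WASp staining.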